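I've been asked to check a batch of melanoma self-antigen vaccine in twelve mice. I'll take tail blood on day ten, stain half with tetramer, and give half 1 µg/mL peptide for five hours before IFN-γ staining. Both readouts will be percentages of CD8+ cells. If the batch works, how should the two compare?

I'm identifying cells by a stain, which goes wrong if their condition suppresses it. Sensory neurons overloaded with a fluorescent reporter can lose their counterstain and be overlooked. Similarly, tetramers can miss impaired T cells inside tumors, probably because of sparse or weak receptors, and so inflate any functional fraction.

But that shortfall belongs to cells taken from the tumor. Mine come from blood, where tetramer counts keep up with IFN-γ counts at this stage.

I expect broadly similar frequencies, both above background. I'll run the usual stains, subtract background, and report the tetramer percentage as the circulating response, with IFN-γ alongside.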